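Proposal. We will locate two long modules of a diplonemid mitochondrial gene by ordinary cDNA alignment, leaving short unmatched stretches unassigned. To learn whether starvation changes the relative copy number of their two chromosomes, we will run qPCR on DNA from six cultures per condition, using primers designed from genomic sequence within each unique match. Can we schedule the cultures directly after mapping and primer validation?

Review. The mapping asks one detector to recognise both original and processed material, and altered portions can vanish from such a readout. An antibody can similarly miss a protein after enzymatic sugar removal, although the protein remains. In diplonemids, clustered A-to-I and C-to-U edits can halt alignments, so that module ends masquerade as mini-modules. Anyone counting modules should first extend the neighbours with those substitutions allowed.

To mislead you, however, that error must affect something you measure. Your primers come from DNA, amplify DNA, and lie within sequence already located. Moving a module's boundary would change neither the amplicon nor the chromosome carrying it. Keep the ordinary alignment, validate the primers as usual, and schedule the cultures as proposed.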